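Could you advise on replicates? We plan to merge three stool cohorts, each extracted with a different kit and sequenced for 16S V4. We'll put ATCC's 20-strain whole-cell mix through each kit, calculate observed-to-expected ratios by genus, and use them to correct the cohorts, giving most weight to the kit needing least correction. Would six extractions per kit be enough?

Before choosing a number, notice that you are exporting errors measured on one material to a different one. That works only if they belong to the method. Any that belong to the material get written into your data, and replication won't average them away.

For reasons unknown, this mix can read over 30% Bacillus instead of about 6%, even with otherwise satisfactory kits. You could end up dividing stool Bacillus by five without justification, and favouring the wrong cohort.

Spend the effort on two independent mocks: three extractions of ATCC and three of Zymo's eight-bacterium cells per kit, since your lot needs checking. If every kit skews ATCC badly in the same way but gets Zymo within about threefold, report ATCC and take neither weights nor corrections from it. Also split stool from at least three donors across the kits, to see whether kit differences are already small beside donor differences.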